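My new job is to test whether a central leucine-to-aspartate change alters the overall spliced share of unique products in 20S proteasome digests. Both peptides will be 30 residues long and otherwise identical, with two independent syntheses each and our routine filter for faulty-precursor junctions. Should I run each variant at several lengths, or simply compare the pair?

This compares substrates on a pooled score, so I should ask whether something incidental favours one. In attention research, distractible people seem better at learning to ignore things partly because they have more to suppress. In digests, shortness confers the advantage: products with an original end are about half spliced, internal ones nearer 13%, and short substrates probably score higher because they have less interior.

That needs a difference in length, and I have none. Each peptide has the same ends and the same amount of interior. If the substitution moves the cuts and thereby the share, that belongs to the effect I was asked about. I'll digest the pair side by side and compare overall shares directly.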